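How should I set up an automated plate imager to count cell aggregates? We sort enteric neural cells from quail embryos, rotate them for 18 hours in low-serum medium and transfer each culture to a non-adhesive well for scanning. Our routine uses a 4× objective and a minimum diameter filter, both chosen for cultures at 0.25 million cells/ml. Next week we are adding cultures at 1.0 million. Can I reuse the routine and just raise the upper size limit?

Check the lower limit first, because you should expect smaller aggregates. Extra collisions suggest bigger ones, and self-limiting growth suggests no change, but in these cells diameter holds steady only from roughly 0.17 to 0.5 million cells/ml and then falls. Your filter could discard the small aggregates, inflating mean size and lowering the count.

Pilot both densities, starting with 20× phase contrast, and set the cutoff from the dense sample. Apply the same rules to every well, keeping a separate tally of tiny or loose clusters. Tile entire wells for totals.

The cells barely divide, so with equal volumes, packing and incorporation, the count ratio is the density ratio multiplied by mean(d³) in the dilute culture over mean(d³) in the dense one, where d is diameter. If diameters fell by 15%, your fourfold input would give 4/0.85³, or about 6.5 times as many objects.

That percentage is only an example. The evidence comes from one laboratory, so measure the fall in several independent preparations before locking the routine.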